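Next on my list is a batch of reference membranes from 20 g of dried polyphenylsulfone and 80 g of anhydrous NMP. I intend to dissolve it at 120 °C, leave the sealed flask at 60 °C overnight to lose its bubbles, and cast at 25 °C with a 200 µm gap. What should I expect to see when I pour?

Water could cloud it, but the ingredients are dry and the flask stays shut.

I do notice that I'm counting on heat to leave a polymer solution uniform, which backfires in blends that separate when warmed. Add 10–15 wt.% Pluronic F127 to this concentration of polyphenylsulfone and it is two-phase from 20 °C to about 200 °C. That mixture has to be chilled to about −16 °C and cast soon after regaining room temperature.

But that separation depends on the additive, and my 100 g is fully accounted for by one polymer and a good solvent for it. I expect a transparent, viscous, single-phase liquid. I'll dissolve it, degas at 60 °C, let it cool and cast as usual.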